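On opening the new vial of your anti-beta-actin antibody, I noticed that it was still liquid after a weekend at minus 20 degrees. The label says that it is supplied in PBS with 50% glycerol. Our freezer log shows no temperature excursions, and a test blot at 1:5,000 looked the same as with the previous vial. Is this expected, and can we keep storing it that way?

Yes, this is expected, and you can keep storing it at minus 20 degrees. A 50% glycerol solution has a freezing point below that temperature, so the antibody stays liquid and is spared the damage of repeated freezing and thawing. Your test blot also confirms that the new vial is performing like the previous one, so you can carry on at 1:5,000 without further checks.

Keep the vial tightly capped, preferably toward the back of a manual-defrost freezer, where the temperature is steadiest. There is no need to aliquot it, although a separate working aliquot is useful if many people share the stock. Avoid moving it to minus 80 degrees, where it would solidify and need thawing for each use.

You can pipette straight from the cold vial. Spin it briefly to collect any liquid from the cap, keep it on ice or in a cold block, and return it promptly. The solution is viscous and clings to plastic, so dip the tip just below the surface, draw it up slowly, and rinse the tip in your diluent. At 1:5,000 you need only 2 µL in 10 mL, so a droplet on the outside of the tip can noticeably change the dilution. Make working dilutions fresh where possible, as they no longer contain enough glycerol to protect them from freezing.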